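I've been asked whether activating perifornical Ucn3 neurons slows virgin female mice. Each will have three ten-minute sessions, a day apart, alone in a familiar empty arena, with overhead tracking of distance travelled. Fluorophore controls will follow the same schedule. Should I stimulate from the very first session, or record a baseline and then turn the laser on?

A baseline is also an experience, and an experience can change what a later manipulation is able to do. With these neurons, one unstimulated meeting with pups can leave a virgin parental despite subsequent stimulation, probably because she has learned to care for them. The effect then looks falsely small.

That requires pups, though, and my arena is empty. These females get no parenting practice, and I'm not scoring parenting. Any ordinary drift in activity across days will show in the controls.

I'll take the baseline first, stimulate in the second session and leave the laser off in the third. Then I'll compare the change in distance between groups.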